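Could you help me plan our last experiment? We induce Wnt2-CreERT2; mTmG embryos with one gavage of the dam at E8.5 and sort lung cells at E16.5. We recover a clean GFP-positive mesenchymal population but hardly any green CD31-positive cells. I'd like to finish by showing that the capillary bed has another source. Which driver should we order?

Keep your driver and change the reporter first. Although both sit at Rosa26, expect the dimmer R26R-EYFP to label upwards of ten times more cells than mTmG here. Poor recombination can leave mesenchyme glowing while concealing capillary descendants, which these progenitors do produce.

Mate driver heterozygotes with EYFP/mTmG mice and dose as before. Within several litters, compare the percentage of live cells labeled by each reporter. Then search thick, anti-GFP-stained sections for labeled endomucin-positive, VWF-negative capillaries. Your present sorts cannot establish another source.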